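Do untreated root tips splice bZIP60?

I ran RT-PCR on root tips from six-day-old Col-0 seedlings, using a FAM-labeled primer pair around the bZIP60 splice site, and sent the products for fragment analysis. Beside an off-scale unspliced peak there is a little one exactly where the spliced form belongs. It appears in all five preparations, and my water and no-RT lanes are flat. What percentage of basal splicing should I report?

Don't report one yet. PCR on purely unspliced bZIP60 can create that little peak, probably because of its double hairpin. Your blanks lack that template, so they cannot test this. Amplify replicates of genomic DNA alongside your cDNA, with matched unspliced input and identical conditions, and subtract their spliced-size signal. Because your unspliced peak saturates, any percentage will be inflated. Instead, report background-corrected copies per microgram, using a standard curve of in vitro transcribed spliced RNA. Unless your roots exceed the genomic mean by three standard deviations, write "no splicing detected above background."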